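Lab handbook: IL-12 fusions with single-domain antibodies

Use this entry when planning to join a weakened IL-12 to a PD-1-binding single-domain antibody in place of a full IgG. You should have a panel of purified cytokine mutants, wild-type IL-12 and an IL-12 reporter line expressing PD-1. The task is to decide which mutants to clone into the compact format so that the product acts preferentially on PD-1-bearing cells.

1. Compare each mutant's binding with wild type by flow cytometry, using intact cells with both receptor chains. Omit the targeting domain, because its binding to PD-1 would hide differences between cytokines.

2. Put poor cell binders that retain some signaling at the front of the queue. With anti-PD-1 antibody fusions on PD-1-positive reporters, a p40 mutant of this kind gains greatly from targeting. A weakened p35 mutant that still binds cells gains essentially nothing, although it binds isolated IL-12Rβ2 poorly. Low potency or low single-chain affinity can therefore point to the wrong candidate.

3. Keep the remaining mutants in reserve. Cell binding is not an established predictor for new mutations or geometries, so here it only sets the order of work.

4. Build each chosen mutant twice, once with the PD-1 binder and once with an irrelevant single-domain antibody. The second shows what the same architecture does without an anchor.

5. Titrate the pair on the reporters, going high enough to see signaling. Overlapping curves mean that anchoring adds nothing on these cells. Advance the mutants whose PD-1 version is clearly more potent.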